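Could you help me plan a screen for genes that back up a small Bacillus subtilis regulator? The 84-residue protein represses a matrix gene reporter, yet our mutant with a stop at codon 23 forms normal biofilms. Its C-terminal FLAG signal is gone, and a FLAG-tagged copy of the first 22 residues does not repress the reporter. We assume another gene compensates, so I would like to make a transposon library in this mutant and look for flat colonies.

Check the parent strain first, because your screen needs the regulator's activity to be absent. Your mutant can still make 22 untagged residues, which might repress fully even though adding FLAG inactivates them. Evidence for this is limited, so test it directly.

Build an allele that makes no peptide, using a stop at codon 2 with no downstream restart. Compare its reporter activity and biofilms with wild type and the untagged codon 23 mutant. If only the new allele loses repression, your mutant retains function. Screen in the peptide-free strain, provided its biofilms are still normal.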